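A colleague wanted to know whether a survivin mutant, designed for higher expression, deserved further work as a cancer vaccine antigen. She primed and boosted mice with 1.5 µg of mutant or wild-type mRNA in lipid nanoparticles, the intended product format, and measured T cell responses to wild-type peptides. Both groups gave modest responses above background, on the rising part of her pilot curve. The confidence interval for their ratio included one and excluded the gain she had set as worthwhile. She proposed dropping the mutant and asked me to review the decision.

Drop the mutant, as she proposes. A tie deserves suspicion when it comes from a potent adenoviral vector, where each transduced cell may make enough antigen to cover for a poorer design, even after dilution. Such a result calls for another comparison in a weaker format. Her mice, however, received low-dose mRNA, and their responses had room to rise. She has therefore already made the sensitive comparison, in the format she intends to use, and her interval rules out a useful gain. She does not need another platform.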